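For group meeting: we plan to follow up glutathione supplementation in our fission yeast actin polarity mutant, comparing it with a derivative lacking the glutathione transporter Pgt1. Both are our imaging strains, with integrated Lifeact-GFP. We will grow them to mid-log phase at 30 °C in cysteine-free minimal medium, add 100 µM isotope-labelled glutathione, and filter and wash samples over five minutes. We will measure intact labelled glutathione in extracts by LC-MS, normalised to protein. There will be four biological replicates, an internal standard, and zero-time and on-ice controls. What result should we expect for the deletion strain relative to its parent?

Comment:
Our prediction depends on whether anything besides Pgt1 could put intact labelled glutathione into an extract within five minutes. Pgt1 is the high-affinity plasma membrane importer in fission yeast, and 100 µM is a suitable concentration for it to work at. We also need the parent to be expressing it. Cysteine represses the transporter, but our minimal medium contains none, so the parent should take up glutathione readily.

Could our actin background blur the comparison? A polarity defect, or Lifeact-GFP itself, might alter endocytosis and change how much transporter sits at the surface. That could affect the parent's absolute rate, but we have no particular reason to think it would eliminate transport. Both strains share the mutation and the reporter, and fluid-phase uptake over a few minutes brings in far too little medium to rival a concentrating transporter.

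We might also wonder whether label could arrive in pieces, with glutathione broken down outside and rebuilt inside the deletion strain. That would deserve attention in an overnight feeding experiment or a total radioactivity measurement. Here, cleavage, import and two synthesis steps would all have to happen within minutes, and we are measuring the intact labelled molecule. The same mass distinction keeps the cells' large endogenous pool from counting as uptake.

That leaves material clinging to the walls or filters, which could give the deletion a small apparent signal. Washing should remove most of it, and our zero-time and on-ice samples will show what remains. The internal standard covers analytical recovery, while four replicates should be ample for a difference this large.

So we should expect labelled glutathione per milligram of protein to climb over the five minutes in the parent and stay much lower in the deletion, at or close to the control background. We can be very confident of the direction and reasonably confident that little uptake will remain, without promising an exact ratio. Let's run it as planned.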